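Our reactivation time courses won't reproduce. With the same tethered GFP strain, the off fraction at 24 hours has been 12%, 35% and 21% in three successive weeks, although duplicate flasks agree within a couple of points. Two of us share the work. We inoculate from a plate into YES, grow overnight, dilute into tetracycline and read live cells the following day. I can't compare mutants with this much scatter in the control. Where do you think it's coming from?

Most likely it comes from the state of the cells when they meet tetracycline. Agreement between duplicates points to something shared within each week, and a plate inoculum grown overnight is the obvious candidate. Plate age and colony choice can change the starting silencing, while an overnight that approaches saturation changes both the lag and the chromatin state. Streak from the freezer on a fixed schedule, use plates three to four days old, and keep cells in log phase for a full 24 hours beforehand, below about OD600 0.5. Setting up three overnight dilutions ensures that one is ready in the morning.

Next is growth after dilution. Silencing is lost over divisions, so a different inoculum, temperature or reading time changes the answer, especially if the flasks run short of glucose. Start at a measured OD, dilute again into tetracycline medium in the evening, and read at exactly 24 hours. Expect roughly eight to ten doublings, and record the ODs to calculate them.

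Then come the reagents. Tetracycline deteriorates in light and solution, leaving more cells off, so use dark, single-use frozen aliquots. YES varies with yeast extract lot and autoclaving, so reserve one lot and add sterile glucose afterwards.

Before growing anything, overlay the three weeks' files. If the peaks have moved relative to the gate, suspect settings or gating. If their proportions have changed, suspect the cultures. Check whether the results follow the operator, too. Then compare a log-phase and a saturated preculture from the same colony, with both of you taking each through using shared reagents. Include a time-zero reading and no-GFP and fully expressing controls. A preculture effect confirms my bet, an operator effect points to handling, and neither sends you to the reagents.

If some scatter remains, you can still compare mutants. Run wild type alongside them every time and analyse the within-day differences over at least three independent days, treating duplicate flasks as one replicate.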